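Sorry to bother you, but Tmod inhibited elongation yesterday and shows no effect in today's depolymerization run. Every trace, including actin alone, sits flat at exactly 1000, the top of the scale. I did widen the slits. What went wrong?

The wider slits have almost certainly saturated the detector. A flat line at exactly 1000, even for actin alone, means the signal is off scale, so today's run says nothing against your Tmod. Those traces can't be recovered, but the fix is quick.

Put in a fresh actin-only sample and return to yesterday's slits. If the reading comes on scale and decays, you have your answer. If it's still pinned, lower the detector voltage or gain, because depolymerization samples often have a much higher pyrene fraction and can need their own settings. Aim for your brightest sample to start at 700 to 800, then keep the settings fixed for the whole series. If you later need more signal, open the emission slit and keep excitation narrow, since bleaching looks like depolymerization.

Should it stay at 1000 even then, read buffer alone. A high blank points to scattered light or a contaminated cuvette, so check that you're at about 365 nm excitation and 407 nm emission, and try a clean cuvette with fresh buffer.

Before repeating the titration, run just actin alone and your highest Tmod concentration. With barbed ends capped and actin diluted to about 0.1 µM, the control should fall steadily and the Tmod sample more slowly. Once you see that difference, run the rest.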